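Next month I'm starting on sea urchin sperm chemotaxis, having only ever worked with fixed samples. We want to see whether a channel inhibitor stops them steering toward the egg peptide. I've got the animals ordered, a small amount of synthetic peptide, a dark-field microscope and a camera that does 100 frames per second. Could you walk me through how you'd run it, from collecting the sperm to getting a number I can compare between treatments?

I'd film sperm around a peptide-filled micropipette and measure accumulation. First check that peptide and species match: Arbacia punctulata with resact is the most dependable pairing.

Inject 0.5 to 1 ml of 0.5 M KCl beside the mouth, collect sperm undiluted and keep it on ice. Just before use, dilute to a few million cells per ml in artificial seawater, pH 8, at around 16 to 18 °C. Use a chamber about 100 µm deep, coated with BSA to limit sticking. Preincubate for five to ten minutes with inhibitor or matched solvent, keeping DMSO at or below 0.1%.

Freeze the peptide in aliquots, then try 10 nM to 1 µM in the pipette, choosing the lowest concentration that works reliably. Focus at the glass, where sperm swim in circles. Using a 10x objective at 100 frames per second, record five seconds before introducing the tip and 30 afterwards. Practise with dye first, because outflow can swamp the gradient.

Your number is the sperm count within about 100 µm of the tip at a fixed time, divided by the starting count. Include a seawater-only pipette, alternate treatments, and use around five males as paired replicates.

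Also measure swimming speed in Fiji's TrackMate, since slowed sperm accumulate poorly too. Normal speed, with circles no longer drifting towards the tip, indicates lost steering.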